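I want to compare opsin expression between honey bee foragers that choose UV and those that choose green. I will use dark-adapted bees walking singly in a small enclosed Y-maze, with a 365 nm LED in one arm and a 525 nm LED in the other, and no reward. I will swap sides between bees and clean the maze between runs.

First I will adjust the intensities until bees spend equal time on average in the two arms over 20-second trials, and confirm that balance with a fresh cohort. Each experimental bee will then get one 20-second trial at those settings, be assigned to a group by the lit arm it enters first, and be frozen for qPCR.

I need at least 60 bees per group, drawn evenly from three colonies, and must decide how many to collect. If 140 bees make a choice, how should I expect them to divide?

Getting 60 per group from 140 requires a split no worse than about 43 to 57 percent. With a true half chance for each bee, I would manage that a little over nine times in ten. But I am balancing time spent in the arms and assigning bees by first entry, and those need not balance together.

Time in an arm includes how long a bee stays and whether she returns. First entry depends on which light she detects and steers towards from the junction. If twice as many bees went to green, but UV visits lasted twice as long, my calibration would look perfect. Twenty seconds is short, yet in a small maze it allows a bee to enter one arm, leave and settle in the other. The fresh cohort would simply reproduce that balance. Swapping sides and cleaning deal with turning bias and scent trails, but leave this untouched.

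Which way would it lean? Dark-adapted bees are very responsive to UV, which at first suggests a rush to that arm. However, my calibration will compensate for that attraction, probably leaving a dim UV lamp opposite a much brighter green one. Green receptors are the most numerous in the eye and feed the fast pathways used for steering and detecting targets. I therefore expect green to capture more first entries, with UV making up the time by holding bees or drawing them later. Fluorescence of the maze under 365 nm could blur the contrast, but gives me no reason to expect equality. I am fairly sure that an even split is unsafe to assume, moderately sure of the direction, and unsure of the size.

As a planning guess, two to one for green would give about 93 green and 47 UV from 140. I would then need 180 choosers just to average 60 UV bees, and more to reach 20 in every colony. Their opsin levels would relate to initial orientation, which may differ from sustained preference.

I will expect a green majority and provisionally allow about 220 choosers. I will also score first entries in the confirmation cohort, which costs no extra bees, and revise that number before freezing any. Collection will then continue until each colony has supplied 20 of the rarer kind.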